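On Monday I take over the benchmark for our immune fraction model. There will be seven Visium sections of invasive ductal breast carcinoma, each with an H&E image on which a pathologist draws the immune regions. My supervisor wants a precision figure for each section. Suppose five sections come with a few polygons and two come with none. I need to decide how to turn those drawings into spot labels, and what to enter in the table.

Most people would label spots inside the polygons positive and all the rest negative. But on breast cancer sections, outlines can omit whole infiltrates, and a section with no polygons can still contain them. Correct detections then count as false positives, which pulls precision down.

I'll keep the polygons as positives and audit the strong calls outside them. On each slide, my candidates are unmarked spots whose predicted immune fraction exceeds Q3 + 1.5 × IQR. I'll add as many random other spots from that slide to give the background grade, and outlined spots, where there are any, to show how accepted infiltrates score.

Each spot gets a 100 × 100 micron H&E crop. A second pathologist grades infiltration as low, middle or high (1–3), without knowing the group, prediction or original annotation. A one-sided Wilcoxon rank-sum test then tells me whether candidates grade above random spots.

This recovers real infiltrates, though it won't give me a complete corrected annotation. I'll book the second reader for all seven sections and list the candidates as disputed until their grades arrive.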